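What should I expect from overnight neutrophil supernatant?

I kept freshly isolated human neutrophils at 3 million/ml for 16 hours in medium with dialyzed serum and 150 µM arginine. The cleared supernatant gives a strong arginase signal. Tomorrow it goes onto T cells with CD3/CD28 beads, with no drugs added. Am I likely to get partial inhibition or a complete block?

People usually infer suppression from arginase activity, but that assay measures optimized capacity and misses how much arginine remains. At 16 hours, expect increased proliferation. Neutrophils release a small stimulatory factor within minutes, and arginase needs around 48 to 72 hours of conditioning to outweigh it.

Compare your batch with 30-minute, 48-hour and 72-hour harvests, preparing the new ones with and without 1 mM nor-NOHA throughout. Measure leftover arginine and normalize proliferation to the same donor's beads-plus-medium wells. The timing has little independent confirmation, so let that series locate your switch.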